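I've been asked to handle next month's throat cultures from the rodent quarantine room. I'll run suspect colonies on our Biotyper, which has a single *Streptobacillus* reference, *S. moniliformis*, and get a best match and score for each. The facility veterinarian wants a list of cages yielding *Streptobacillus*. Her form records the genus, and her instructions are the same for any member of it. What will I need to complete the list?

A library like ours can give a sister species a convincing *S. moniliformis* score, and a species PCR can agree. If I were naming species, I'd need 16S and a *groEL*, *recA* and *gyrB* tree. I'd also sequence several high scorers with a confirmed control, because labs don't all see the same behavior.

But her form asks for the genus. A sister species is still *Streptobacillus*, and its cage belongs on the list either way. I'll run the usual identification and record the genus for matches of 2.0 or above.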